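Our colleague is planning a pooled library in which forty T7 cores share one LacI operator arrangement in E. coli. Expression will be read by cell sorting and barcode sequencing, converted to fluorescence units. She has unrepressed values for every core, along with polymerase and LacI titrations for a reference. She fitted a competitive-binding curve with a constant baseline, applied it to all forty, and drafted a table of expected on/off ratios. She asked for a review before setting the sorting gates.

The table will overrate the strongest cores, and the gates would miss their off populations. Her baseline contains a leak specific to the reference core. That leak persists at saturating LacI and scales with x = T/K_A, polymerase level over the core's activation constant. Reading expression by sequencing does not change this.

She should replace the baseline with β + δx and refit:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Background β, maximum α and a freely fitted exponent m come from the polymerase series and are shared. Each core contributes only K_A, which requires unrepressed values taken at subsaturating polymerase. The reference series in repressor level R fixes K_R and n, and its plateau fixes δ = (floor − β)/x. Because the operator arrangement is identical, these carry across the library.

Before sorting, she should screen the assemblies without polymerase for accidental host promoters. She should also measure a very different core under full repression at two polymerase levels. If floor minus background falls on one line through the origin against x, she can set gates from the revised predictions.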